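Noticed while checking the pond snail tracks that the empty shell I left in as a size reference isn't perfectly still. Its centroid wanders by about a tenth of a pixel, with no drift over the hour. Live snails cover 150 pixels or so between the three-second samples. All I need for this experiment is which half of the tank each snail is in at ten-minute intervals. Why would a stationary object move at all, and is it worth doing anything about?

Nothing is wrong, and it isn't worth correcting. A tenth of a pixel is ordinary measurement noise for video tracking.

The centroid is calculated afresh in each frame from the pixels assigned to the shell. Sensor noise, slight lighting flicker and video compression change their brightness a little, so pixels along the edge drop in and out of the outline and nudge the average position. Small ripples can add to this if you film through the water surface. The shell itself needn't move at all.

Your snails travel about 1,500 times that distance between samples, and you only need to know which half of the tank they occupy. The jitter could change that call only when a snail's centre is almost exactly on the midline, and then it favours neither side. The lack of drift is also good evidence that the camera and tank stayed put over the hour, so your dividing line remains valid.

Carry on with the tracks as they are, assigning each snail by its centroid at each ten-minute mark. If you like, quote the shell's 0.1 pixel variation in your methods as the tracking precision for a stationary object.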